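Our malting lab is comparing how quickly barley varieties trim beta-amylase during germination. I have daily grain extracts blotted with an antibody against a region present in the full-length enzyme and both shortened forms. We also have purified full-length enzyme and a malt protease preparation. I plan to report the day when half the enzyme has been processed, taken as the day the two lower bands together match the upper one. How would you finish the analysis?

First establish whether matching signals mean matching numbers of molecules. An antibody may favor one form even when all three contain its entire epitope, which would shift your halfway day earlier or later. This bias rests on qualitative evidence from a different protein, so it may or may not affect yours.

Digest the purified enzyme with tenfold steps of malt protease, including a protease-only lane. Use mass spectrometry to confirm that the products match those in grain. Then run identical dilutions for Coomassie staining and blotting, keeping both readouts linear. The stain supplies the essential measurement that does not depend on your antibody.

For each form, calculate r = W × M/C, using blot signal W, sequence-calculated mass M and stain signal C. Check these approximate factors and the detection limits by adding digest to already denatured grain extract.

Divide each time-course band by its r, and find when the corrected lower bands make up half the corrected total. If the three factors agree within error, your original estimate stands.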